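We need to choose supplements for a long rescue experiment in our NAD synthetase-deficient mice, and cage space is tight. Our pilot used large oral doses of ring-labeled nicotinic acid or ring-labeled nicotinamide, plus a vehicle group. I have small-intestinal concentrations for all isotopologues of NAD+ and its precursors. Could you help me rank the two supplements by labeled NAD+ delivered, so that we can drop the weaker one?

Labeled NAD+ forms when a supplement's ring survives the journey. Nicotinamide's ring can, but in these mutants nicotinic acid can work by carrying ribose: BST1 replaces its riboside's base with endogenous nicotinamide, ultimately yielding unlabeled NAD+. Your ranking could therefore eliminate an effective supplement.

Rank instead by mean total NAD+ per milligram minus the vehicle mean, with confidence intervals. If nicotinic acid's gain is mostly M+0, increases in its labeled riboside and in unlabeled nicotinamide riboside support that bypass. Evidence covers only large single doses, so recheck the gain under your intended regimen before dropping either supplement.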